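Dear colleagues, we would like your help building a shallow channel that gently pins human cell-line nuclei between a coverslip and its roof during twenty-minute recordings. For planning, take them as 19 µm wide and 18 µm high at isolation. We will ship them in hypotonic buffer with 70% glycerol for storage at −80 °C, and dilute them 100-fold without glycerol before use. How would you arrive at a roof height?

Reply: The grip would depend on a dimension surviving unchanged through storage and recovery. That is easy to take for granted when the sample finishes in the solution it started in, yet reversing the steps of a protocol need not reverse what they did.

With this protocol, nuclei can stay about a third lower and a quarter narrower after dilution. Whether glycerol, freezing or both are responsible is unknown. Yours might stand about 12 µm high, so a seemingly snug 16 µm roof would leave most untouched, and any that weren't stuck down could drift out of view.

We would set the roof from nuclei that have been through your storage procedure. For the draft, we'll use 0.67 times fresh height and 0.74 times fresh width, although the evidence for those factors is limited to one line. Before fabrication, please divide a preparation and measure at least 20 nuclei fresh and 20 thawed, on coverslips in the final buffer. Take heights directly from calibrated stacks, because adhered nuclei are flatter than their widths suggest. Repeat at the times when recordings would start and finish, and we'll place the roof slightly below the thawed heights.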